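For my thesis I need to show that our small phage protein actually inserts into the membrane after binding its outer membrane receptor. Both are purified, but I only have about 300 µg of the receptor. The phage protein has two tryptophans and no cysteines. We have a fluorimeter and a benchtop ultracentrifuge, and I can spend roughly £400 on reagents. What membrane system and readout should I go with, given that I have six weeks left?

Use receptor proteoliposomes, with tryptophan quenching by brominated lipids as the insertion readout and carbonate extraction as independent support. The catch is that the receptor almost certainly has tryptophans too, so receptor-only subtraction is essential.

1. In week one, order POPC, POPG, 9,10-dibromo PC and a little DMPC, plus Bio-Beads if needed. Get quotes first, as these could take most of your budget. Practise with empty liposomes.
2. In weeks two and three, reconstitute about 50 µg receptor per batch at 1:50 protein to lipid by weight. Make matched POPC batches with 20% POPG, with and without 50% brominated PC. Remove detergent thoroughly and confirm incorporation by flotation.
3. Add about 0.5 to 1 µM phage protein in a microcuvette, excite at 295 nm and scan 310 to 400 nm. Compare with receptor-free liposomes, subtracting matching blanks. Receptor-dependent bromine quenching supports contact with the acyl chains, whereas a blue shift alone could just reflect receptor binding.
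4. Extract those same samples with 0.1 M sodium carbonate at pH 11.5 for 30 minutes on ice, then float them and run a silver-stained Tricine gel. Retention supports insertion, although very tight receptor binding can mimic it.

If you see no insertion, try pure DMPC at a steady 25 °C. Receptor-triggered activity can depend on the lipid: the BamA-binding toxin CdiA inserts and self-cleaves in DMPC, but cleaves poorly if at all in unsaturated PC or E. coli polar extract. Your protein may differ, so check by carbonate extraction with and without receptor, omitting brominated PC because it changes the bilayer.

Keep the remaining receptor and weeks for repeats. If its fluorescence swamps the signal, use protease protection, comparing against the complex in detergent. Calcein leakage is better only if you expect a pore.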